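Three days after receiving mRNA for the ion channel polycystin-2, a frog oocyte shows no detectable current from it. That wait suits many channels, so this one seems silent. Yet with a high dose, currents appear after about a week, possibly because the protein reaches the surface slowly. A deadline suited to quick cases cannot separate the late from the incapable.

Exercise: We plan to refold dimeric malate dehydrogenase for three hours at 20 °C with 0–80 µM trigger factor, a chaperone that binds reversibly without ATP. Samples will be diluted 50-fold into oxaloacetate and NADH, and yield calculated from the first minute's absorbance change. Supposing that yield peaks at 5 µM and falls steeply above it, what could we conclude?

Solution: Every sample gets the minute that suffices for native enzyme, so any that needs longer to become active will be scored as a failure. That minute corresponds to the oocyte's three days, and subunits awaiting partners to the channels yet to show themselves. Chaperone carried into the cuvette could rebind them and delay pairing. We therefore cannot conclude that excess chaperone prevents folding.

With GAPDH, bound subunits can be nearly folded, assembly can lag for ten minutes or more, and initial rates miss more as trigger factor rises. For malate dehydrogenase this is a suspicion. If it holds, traces should steepen with time, with a lag that grows with chaperone and shrinks with more enzyme at a fixed chaperone ratio. Activation should also be much faster than refolding from denaturant.

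Follow the 80 µM sample first, allowing 30–60 minutes. Unlike the oocyte experiment, this one has no single later time that would suit all samples, since fast ones exhaust their NADH. Record each past any lag, and divide its steepest linear slope by that of equal native enzyme, subtracting the blank from both.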